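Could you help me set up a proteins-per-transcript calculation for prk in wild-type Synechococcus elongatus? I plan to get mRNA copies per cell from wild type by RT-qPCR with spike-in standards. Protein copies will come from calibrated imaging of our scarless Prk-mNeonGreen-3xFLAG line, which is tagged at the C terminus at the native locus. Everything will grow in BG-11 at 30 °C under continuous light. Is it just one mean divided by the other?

That division would give you roughly half the right answer. In S. elongatus under continuous light, Prk with this tag is about half as plentiful as Prk in wild type, even with a scarless edit. Your numerator has to describe the same strain as your RNA. Fluorescence does broadly follow native copy number from protein to protein, but that trend would survive a shortfall they had in common.

1. Confirm that every chromosome copy is tagged and that the selection cassette is gone. Lines that keep a cassette with a second mNeonGreen and an added terminator tend to be brighter, and that extra light may not be Prk.

2. Grow replicate tagged and wild-type cultures side by side. Take the imaging, RNA and protein samples at the same density.

3. Measure how much Prk the tagged line holds relative to wild type. This step matters most. Blot a dilution series of each lysate with an antibody against native Prk, and compare signals within the linear range. Anti-FLAG cannot see the wild-type protein. If you lack a Prk antibody, use mass spectrometry on peptides common to both forms.

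4. Normalize to total protein. Do not use Gap2 as a loading control, because it forms a complex with Prk and also drops when Prk is tagged.

5. Calculate r as the normalized tagged signal divided by the normalized wild-type signal. Keep your imaging count if r is close to one, and otherwise divide it by r.

6. Divide the result by wild-type transcripts per cell, carrying through the errors in all three measurements.

If you need a figure before the blots are ready, give it a range that reaches down to the uncorrected value and up well past twice that. For now, use 2 × tagged Prk count ÷ wild-type transcript count, and replace the 2 with 1/r before you publish.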